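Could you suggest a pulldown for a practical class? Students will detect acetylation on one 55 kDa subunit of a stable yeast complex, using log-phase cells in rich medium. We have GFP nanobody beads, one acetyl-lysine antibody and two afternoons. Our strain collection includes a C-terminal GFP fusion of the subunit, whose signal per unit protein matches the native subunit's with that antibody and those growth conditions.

People usually fret about antibody heavy chain obscuring the blot, but nanobody beads have no such chain to shed.

I paused instead over using a labelled molecule to represent an unlabelled one, since an appendage can get in the way of normal interactions. A dye on the peptide of the bacterial cell-wall precursor lipid II, for instance, can stop an antibiotic from visibly clustering it, probably by obstruction. Likewise, C-terminal GFP removes much of the acetyl signal from the septin Shs1, which is therefore best collected untagged through Cdc11.

For that to mislead your students, though, the fusion would have to differ from the native subunit in this measurement. Yours matches under the very conditions they'll use, and that is the comparison which qualifies a tagged target.

Use the fusion directly. Capture it, wash and elute on the first afternoon, then blot for acetyl-lysine and GFP on the second.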